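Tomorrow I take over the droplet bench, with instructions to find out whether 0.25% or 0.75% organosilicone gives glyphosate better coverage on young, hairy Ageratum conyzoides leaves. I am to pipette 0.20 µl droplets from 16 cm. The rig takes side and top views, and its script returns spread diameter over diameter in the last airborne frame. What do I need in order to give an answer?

The outline of a falling droplet includes any air inside it. Some pipetted droplets of these mixtures carry bubbles, particularly big ones with plenty of surfactant, so equal doses need not have equal diameters. On Ageratum, 0.75% ends up wetting around 10–30% more leaf than 0.25% while the script's ratio falls. I suspect the swollen denominator, though I can't call that proven.

My first task, then, is to film about 20 droplets of each and look inside them. From (6V/π)^(1/3), my liquid volume V should give 0.726 mm. If they match and hold no bubbles, I can keep the ratio for impact behaviour. If they're off with no bubbles, I'll check the scale and weigh a batch.

Bubbly ones can burst into oversized footprints, so I'd try removing them from the comparison and repeating at a weighed volume. If our actual spray has bubbles, I'll keep them and work in area per microlitre.

After that I'll trace the settled top views, with volume, height and delay identical, and recommend whichever mixture wets more.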